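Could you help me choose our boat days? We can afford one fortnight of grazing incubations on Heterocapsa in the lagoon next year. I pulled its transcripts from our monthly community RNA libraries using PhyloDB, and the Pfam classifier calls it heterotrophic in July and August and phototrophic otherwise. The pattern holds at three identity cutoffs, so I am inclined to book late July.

Before booking, repeat the binning with EukProt, using identical settings, and classify again. Genes absent from a reference look unexpressed, which can manufacture a seasonal switch, and all three cutoffs shared one reference. Check that EukProt covers your species, ideally from different source transcriptomes.

Then sum each bin's transcripts per million by KEGG pathway, comparing photosynthesis and carbon fixation with digestion, fatty acid degradation and autophagy. Book July if both databases show the switch and the pathways fit. Otherwise the timing is unresolved, so spread your incubations across seasons.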